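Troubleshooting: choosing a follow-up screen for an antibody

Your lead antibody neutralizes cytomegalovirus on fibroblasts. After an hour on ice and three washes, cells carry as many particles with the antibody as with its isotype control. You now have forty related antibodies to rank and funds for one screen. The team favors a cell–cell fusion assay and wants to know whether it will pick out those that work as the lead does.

Most people would order the fusion screen, assuming attachment is spared. However, ice may reveal only heparan sulfate tethering. An inhibitor that looks inert there can halve the particles retained at 37°C, an effect your screen could miss.

First give cells pretreated virus at 37°C for 20 minutes, replace it with medium containing the same antibody, and fix 100 minutes later. Count all particles per cell, and separately score the fraction of capsids lacking envelope label. Favor fusion screening if mainly that fraction falls. If totals fall, screen warm binding too. Evidence for this discrepancy is limited, so let your lead's results decide.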